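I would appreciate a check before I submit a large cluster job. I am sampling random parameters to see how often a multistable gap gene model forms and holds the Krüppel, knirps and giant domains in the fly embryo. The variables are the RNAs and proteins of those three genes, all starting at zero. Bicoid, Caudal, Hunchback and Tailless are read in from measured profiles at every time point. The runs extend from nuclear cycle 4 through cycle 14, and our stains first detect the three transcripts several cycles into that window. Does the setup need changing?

Keep your zero start and submit the job. Zeros cause trouble when a regulator is already expressed in the embryo at the opening stage but has to accumulate from nothing in the model. During that invented delay, cells can fall into the wrong stable state. The remedy in such cases is to solve the early subnetwork's steady state for each parameter set and begin there.

Your runs open before any of the three modeled genes is expressed, and the regulators that are already present enter at their measured levels from the first step. Nothing that the embryo contains has been zeroed. Equilibrating the three genes would also skip the induction you want to test.

Draw the parameter sets, integrate each from cycle 4 with the measured inputs, and score domain order, position and persistence against criteria fixed in advance. Count a run as a failure if an early race between repressors produces the wrong domains, because the embryo faces that race too. Report the successful fraction along with the equations, sampling ranges and starting stage.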